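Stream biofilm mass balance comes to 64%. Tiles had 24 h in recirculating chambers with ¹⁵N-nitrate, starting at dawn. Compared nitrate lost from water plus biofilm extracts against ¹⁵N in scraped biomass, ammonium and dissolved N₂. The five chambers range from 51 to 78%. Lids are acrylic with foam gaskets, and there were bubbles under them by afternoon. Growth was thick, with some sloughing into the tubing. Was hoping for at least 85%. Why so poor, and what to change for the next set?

Most likely you lost ¹⁵N₂, stripped into photosynthetic oxygen bubbles and leaked through the foam. Fit solid rubber gaskets and low-permeability tubing, fill without headspace, and run separate light and dark incubations of 2 to 4 hours, monitoring oxygen. Draw any bubbles through a septum and measure their volume and ¹⁵N₂.

Sloughed biomass comes next. Flush the tubing and pump, brush the walls, and collect everything on precombusted GF/F filters for ¹⁵N. If the tubing is still unwashed, do that now to size this loss.

Before repeating, circulate ¹⁵N₂-enriched water through a chamber without tiles to test for leaks. Save filtrate too, and if recovery stays below 85%, check nitrite and dissolved organic ¹⁵N.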